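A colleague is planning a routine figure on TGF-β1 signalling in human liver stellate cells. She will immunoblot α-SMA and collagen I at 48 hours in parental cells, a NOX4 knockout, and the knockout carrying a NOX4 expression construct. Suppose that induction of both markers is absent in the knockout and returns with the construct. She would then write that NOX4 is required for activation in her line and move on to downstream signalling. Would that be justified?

The concern with a single oxidase knockout arises when the cells keep responding. Cultured human liver stellate cells can lose NOX4, and with it the TGF-β-induced rise in H₂O₂, while carrying a higher baseline and activating through NOX1, whose expression does not increase. Someone seeing those markers could wrongly dismiss oxidases altogether. That person should compare absolute H₂O₂ between genotypes and transiently silence the remaining oxidase.

The outcome varies between laboratories, so what counts is a check in her own cells, and her three lines provide it. On the result she supposes, removing NOX4 is enough to abolish induction. No other oxidase is keeping the response going and hiding the contribution of NOX4. Recovery with the construct also ties the defect to NOX4 itself, as opposed to an unintended edit. Adding NOX1 siRNA would leave her with no induction to suppress.

She should run the blots as planned, with vehicle and loading controls for each line. Given that loss and rescue, she can report that her cells require NOX4 and proceed downstream.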